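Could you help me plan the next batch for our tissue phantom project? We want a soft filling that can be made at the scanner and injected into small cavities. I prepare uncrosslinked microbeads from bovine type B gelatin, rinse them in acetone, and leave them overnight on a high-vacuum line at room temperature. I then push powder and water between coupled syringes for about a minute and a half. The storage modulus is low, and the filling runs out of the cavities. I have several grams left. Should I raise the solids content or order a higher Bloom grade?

Look at the drying first, because neither change addresses how fast your powder wets. High vacuum can slow gelatin's water uptake even at room temperature. Beads bond under shear only once their surfaces are hydrated, so many of your strokes may be wasted. This behaviour is known from limited work on porcine type A gelatin, so confirm it for yours.

1. With your remaining powder, prepare three samples mixed immediately and three rested in water for 60 minutes first. Use 400 mg per 1.6 mL, exclude air, and give each 100 cycles at one per second and 25 °C.
2. Measure the storage modulus straight away at 25 °C, 1 Hz and 0.5% strain. If resting restores stiffness, hydration was limiting, and you can use up this stock by soaking it.
3. For immediate mixing at the scanner, dry the next batch in a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Seal it at stable mass, with no final pump-down.
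4. Check that this powder absorbs a 20 µL droplet in about a second.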